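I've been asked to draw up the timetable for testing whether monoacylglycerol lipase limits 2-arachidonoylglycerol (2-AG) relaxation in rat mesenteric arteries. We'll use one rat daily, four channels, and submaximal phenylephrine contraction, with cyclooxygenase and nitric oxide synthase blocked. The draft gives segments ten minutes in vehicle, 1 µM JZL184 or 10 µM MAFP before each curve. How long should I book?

The timing depends on a generous dose of blocker doing just one thing. If it also touches another process feeding the signal, the difference from vehicle mixes the two. I remember that aminooxyacetate, intended to stop bacteria making hydrogen sulfide, can increase the gas, probably by also inhibiting enzymes that consume it.

There the side action opposes the intended one. Here, an inhibitor that lowered tension would reinforce it, and I'd be scheduling days of curves that flatter the lipase.

Both drugs are indeed said to relax these arteries, JZL184 above 300 nM and MAFP above 30 nM, though with little supporting evidence and no known cause. I'll come down to those concentrations and allow 40 minutes, which is enough to enhance 2-AG relaxation. That adds half an hour per run. I'll also book an opening session for inhibitor alone versus vehicle in contracted segments, lasting a full curve, plus a spare day to retest lower if either drug reduces tone.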